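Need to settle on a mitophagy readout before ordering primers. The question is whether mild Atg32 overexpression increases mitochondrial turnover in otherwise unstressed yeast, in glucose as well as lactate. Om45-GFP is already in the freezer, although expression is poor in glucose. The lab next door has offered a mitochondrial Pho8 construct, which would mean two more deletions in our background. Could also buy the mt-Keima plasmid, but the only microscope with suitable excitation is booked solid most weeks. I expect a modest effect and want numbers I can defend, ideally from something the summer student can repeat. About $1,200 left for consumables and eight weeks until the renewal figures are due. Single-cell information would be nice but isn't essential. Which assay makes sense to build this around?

Build it around mitochondrial Pho8Δ60. It gives quantitative, student-friendly readings and should fit your budget, whereas Om45-GFP is weak in glucose and Keima depends on scarce microscope time.

1. Spend three weeks deleting PHO8 and PHO13 and introducing the reporter, checking that its promoter works in both media. Ask next door for their deletion strains, since amplifying those cassettes saves time.
2. Use two weeks to add an atg32 deletion control and validate with six hours of nitrogen starvation after lactate growth.
3. Compare overexpression with empty vector in six independent log-phase cultures per medium, normalizing to protein and checking reporter abundance. Division dilutes activated reporter, especially in glucose, so before accepting a negative, arrest with 200 mM hydroxyurea for 4 to 8 hours. This is unproven for mitophagy, so check that treated empty-vector cells stay at baseline.

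Keep Om45-GFP cleavage as confirmation in lactate and insurance against construction delays. Keima becomes the better choice if you can access a cytometer with 405 and 561 nm lasers.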